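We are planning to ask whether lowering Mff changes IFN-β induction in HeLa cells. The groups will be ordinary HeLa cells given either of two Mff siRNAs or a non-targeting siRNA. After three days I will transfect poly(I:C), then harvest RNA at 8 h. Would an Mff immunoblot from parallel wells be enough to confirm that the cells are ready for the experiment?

Yes, the immunoblot is the right check. Protein level can mislead when Mff is being restored: in knockout mouse fibroblasts, a stable wild-type add-back can be expressed while heavy S146 phosphorylation blocks its antiviral activity. None of your groups receives an Mff construct. You only need to show that the protein has been depleted, which a blot measures directly.

Lyse the parallel wells at the time of stimulation, probe for total Mff and a loading control, and compare each siRNA with the non-targeting sample. With clear depletion, proceed with your IFN-β measurements as designed.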